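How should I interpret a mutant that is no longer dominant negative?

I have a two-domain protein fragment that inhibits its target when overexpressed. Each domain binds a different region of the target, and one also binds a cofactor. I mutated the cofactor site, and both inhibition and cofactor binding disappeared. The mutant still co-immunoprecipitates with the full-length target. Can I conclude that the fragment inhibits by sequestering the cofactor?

You cannot conclude that yet. Either target contact might sustain the pull-down alone, so your mutation could have destroyed one without removing the band.

The most useful experiment compares wild-type and mutant inhibitor against three targets: the full-length protein, one lacking the first binding region, and one lacking the second. Use the exact fragment from your inhibition assay, since a mutation can behave differently in an isolated domain. If the wild type binds a deletion target and the mutant does not, the contact remaining in that target is damaged. Inhibition could then require that contact, the cofactor, or both. Credit the cofactor interaction only if each target contact survives separately.

To examine sequestration itself, disable each target-binding site in turn to learn which matters, and measure binding and inhibition for truncated inhibitors. A piece that inhibits without binding cofactor argues against simple titration. Also check whether deleting the suspected region makes a still-active target resistant, and whether an unrelated process using that cofactor is affected.

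For now, report only that inhibition depends on the mutated residue.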